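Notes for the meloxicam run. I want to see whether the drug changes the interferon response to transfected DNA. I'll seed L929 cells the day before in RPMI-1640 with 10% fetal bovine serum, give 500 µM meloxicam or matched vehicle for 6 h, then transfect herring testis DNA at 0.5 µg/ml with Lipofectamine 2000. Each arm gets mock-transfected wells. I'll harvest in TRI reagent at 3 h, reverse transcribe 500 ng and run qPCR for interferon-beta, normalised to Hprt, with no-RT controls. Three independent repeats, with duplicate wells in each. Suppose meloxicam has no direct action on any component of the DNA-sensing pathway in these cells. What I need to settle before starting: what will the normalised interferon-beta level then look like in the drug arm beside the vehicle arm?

The readout measures newly induced interferon-beta mRNA relative to Hprt in the cells that remain, so it can respond to cell health as well as to DNA sensing. Toxicity is a fair concern at 500 µM. However, equal RNA input and Hprt normalisation cancel simple cell loss. Halving the ratio would require substantial impairment of the surviving cells' signalling or transcription. Exposure lasts only nine hours, in serum, so severe damage is unlikely, although mild metabolic stress could trim the response.

Cyclooxygenase inhibition could push the other way, because prostaglandin E2 can restrain interferon induction. That would require strong existing prostaglandin signalling in these cultures, and a large effect within a three-hour stimulation is improbable. The anionic drug might also disturb delivery, but it should compete poorly with DNA in preformed complexes that already tolerate serum and salt.

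With no direct action on the pathway, the likeliest result is strong induction over mock in both arms, with the drug arm close to vehicle or slightly below it, roughly within one PCR cycle. A severalfold fall would be unexpected. A parallel viability well at nine hours, together with RNA yields and raw Hprt values, would help show whether any such fall came from damage.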